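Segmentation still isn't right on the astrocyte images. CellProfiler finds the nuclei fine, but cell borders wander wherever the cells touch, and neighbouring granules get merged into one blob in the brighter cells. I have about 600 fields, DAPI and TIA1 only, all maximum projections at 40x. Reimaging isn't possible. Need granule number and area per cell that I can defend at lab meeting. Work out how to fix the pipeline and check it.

I'd fix the granules by declumping, and treat touching cell borders as estimates, because TIA1 doesn't mark them. Tune on about 20 fields spanning all conditions and brightnesses.

- For cells, use IdentifySecondaryObjects with Propagation on smoothed TIA1, raising the regularisation from 0.05 until borders stop wandering. If that fails, use Distance-B with a fixed expansion and report granules within that territory, or try Cellpose. Exclude cells touching the image edge.
- For granules, mask out nuclei and apply EnhanceOrSuppressFeatures with Speckles, sized just above your largest granules. This removes the diffuse signal that joins them in bright cells.
- In IdentifyPrimaryObjects, declump and divide by intensity, with minimal smoothing and a maxima distance of about 3 to 5 pixels. Use one thresholding rule throughout, with a lower bound set from unstressed cells if you have them.
- Assign granules with RelateObjects and export count and total area per cell, keeping the zeros.

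To check it, hand count about 50 fresh cells blind and plot automated against manual counts. The error shouldn't grow with brightness or differ by condition. Then confirm that the result survives shifting the threshold by 20% and using only isolated cells.

Saturated granules, or those overlapping in projection, can't be separated, so lead with total area if merging persists. Show overlays, and run statistics on biological replicates.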